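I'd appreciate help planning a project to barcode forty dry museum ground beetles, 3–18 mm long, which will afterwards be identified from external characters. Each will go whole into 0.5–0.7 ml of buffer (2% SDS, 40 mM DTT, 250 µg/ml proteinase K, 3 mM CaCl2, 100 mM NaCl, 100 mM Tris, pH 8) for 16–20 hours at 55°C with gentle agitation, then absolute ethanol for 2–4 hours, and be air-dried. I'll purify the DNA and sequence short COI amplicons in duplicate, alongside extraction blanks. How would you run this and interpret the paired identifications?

Run it as planned, and expect the beetles to remain identifiable. Could the digestion damage their characters? Proteinase K, SDS and DTT remove soft tissue, but overnight exposure barely affects the tanned, cross-linked cuticle that carries sculpture and most colour. Gentle agitation should leave appendages attached, and ethanol rinses away residues.

Keep each beetle submerged in its own labelled tube, and identify it without seeing its barcode. Accept sequences when duplicates agree and blanks are clean. Matching identifications support the name. Mismatches call for checking the key, reference sequences and contamination, or may reflect species sharing barcodes. Failed amplification usually means degraded DNA and leaves the morphological identification standing.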